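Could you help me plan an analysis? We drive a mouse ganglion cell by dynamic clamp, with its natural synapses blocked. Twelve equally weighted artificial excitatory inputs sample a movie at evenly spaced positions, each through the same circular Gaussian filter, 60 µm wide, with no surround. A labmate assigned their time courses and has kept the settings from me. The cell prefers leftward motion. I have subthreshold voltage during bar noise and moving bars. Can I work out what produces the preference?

Yes, the ordinary postsynaptic space-time map will do. That map can mislead when inputs differ in receptive field size, orientation or surround, because adding overlapping inputs conceals those features. Each input then needs its own map. Yours all use one circular filter and one weight, so timing is the only property left to vary, and timing gradients show up in the summed response.

Average the voltage following bar onset at each position in 20 ms bins, and confirm that the two halves of the recording give similar maps. Measure time to peak and response duration at each position, then regress both on position. For a leftward preference, expect slower responses on the right, where motion enters, and faster ones on the left. That arrangement brings their peaks together.

Next, use the map to predict the moving-bar responses. For both prediction and recording, calculate ΣR(θ)cos(θ)/ΣR(θ), where R is peak depolarization and θ is the angle from leftward. Agreement supports the measured timing gradient as your explanation.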